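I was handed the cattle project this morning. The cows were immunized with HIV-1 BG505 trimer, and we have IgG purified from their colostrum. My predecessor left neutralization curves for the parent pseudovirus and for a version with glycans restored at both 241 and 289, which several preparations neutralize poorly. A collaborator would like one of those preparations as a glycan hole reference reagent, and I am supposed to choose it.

The only variant tested contains P291S, and that catches my eye. This change also blocks C3/V4 antibodies, and presumably still does in the double knock-in, so I could ship a mislabeled reagent. The evidence is slim and comes from guinea pigs, so I need to check these cows directly.

I'll request the 241, 289 and 465 knock-ins as singles, the 339, 363 and 392 glycan deletions, and the 357–360 and 396 mutants. Known hole antibodies and a broad neutralizer will run alongside. I'll mark wherever 100 × parent IC50 / mutant IC50 falls under 50%, going lower if repeats vary nearly twofold.

My candidate should lose activity on S241N yet keep it on most C3/V4 mutants. Even then I want a footprint, since fusion-peptide antibodies can behave similarly. Drops at 357–360 or 396 tell me only "C3-region." If those preparations also need glycans 339/392 and tolerate S241N, I'll suspect guinea pig-type C3/V4. If T465N is the only knock-in affecting them, I'll pencil in C3/465, remembering that this separation is unproven. Anything sensitive solely to P291S stays unassigned.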